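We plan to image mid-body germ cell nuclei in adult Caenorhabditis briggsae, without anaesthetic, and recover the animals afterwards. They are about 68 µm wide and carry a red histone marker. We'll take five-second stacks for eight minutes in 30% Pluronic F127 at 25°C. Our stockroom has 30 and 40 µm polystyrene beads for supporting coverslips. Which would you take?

Those beads set a boundary that your specimen moves against, and motion can respond steeply to tiny changes in a boundary. In simulations of shaken flasks, a kink that shifts the wall by under a millimetre can lower the liquid's crest by many millimetres, probably by disturbing the flow.

Your ten microns could be similarly expensive, with the looser mount scrambling nuclear positions. Adult C. elegans in this gel travel roughly 120 µm per five seconds uncompressed, 24 µm with the larger beads and 1–2 µm with the smaller. They need substantial friction against the glass, and tolerate the squeeze well for ten minutes. Not every lab gets the same result, and for your species it is only a suspicion.

Take the 30 µm beads, which give a gap of 0.44 body widths. Mix them into cold F127 and press the coverslip down onto a single layer. Before collecting data, track a nucleus in several worms every five seconds, and compare recovered animals' thrashing with that of unmounted controls.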